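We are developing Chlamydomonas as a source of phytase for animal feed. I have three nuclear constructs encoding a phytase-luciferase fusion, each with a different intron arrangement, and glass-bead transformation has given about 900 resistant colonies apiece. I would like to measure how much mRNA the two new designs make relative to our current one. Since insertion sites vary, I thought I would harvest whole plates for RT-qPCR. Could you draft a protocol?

Find out how many colonies express before you harvest. The fraction ranges from under 5% to about 80%, and whole plates are often dominated by non-expressers. In a working model, signal equals f × m + b, with f the fraction expressing, m their mean level and b background. If background dominates, RT-qPCR ratios collapse toward one even when luciferase shows a difference. Harvesting more colonies cannot fix that.

1. Pick 160 colonies at random per design into 200 µL TAP in 96-well plates, and grow them for three days alongside the untransformed parent.
2. Measure luciferase, subtract the parental signal and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Record the fraction above background.
3. If most clones of every design express, ordinary pooling is reasonable. If few do, choose the top five per design. Finding five takes about 5/f colonies on average, so enlarge all screens equally if the weakest falls short.
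4. Expand the chosen clones separately and assay them again, since expression can fade quickly.
5. Combine equal cell numbers and prepare DNase-treated RNA. Each pool is one biological sample, so repeat with independent transformations, or extract clones individually to see their spread.
6. Calculate ΔCq as transgene Cq minus reference Cq. Subtract your current design's ΔCq to obtain ΔΔCq, and report 2^(−ΔΔCq).
7. Scrape together each design's remaining colonies, grow them overnight and measure luciferase.

Present the fold changes as comparisons of top expressers, with the fraction expressing and unselected activity alongside. They are not population averages, and the screen misses clones that make RNA without functional protein.

The RT-qPCR concern rests on little evidence, and findings elsewhere are mixed, so treat 160 and five as starting points. Confirm that amplification is well separated from parental and no-reverse-transcriptase controls and that mRNA rises with activity in the same cultures.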